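Seeing ATP breakdown in thawed membranes from starved yeast, you might decide that their proton pump has survived. Yet starvation and frozen storage together can leave the pump undetectable. The remaining signal comes from other enzymes, which happen to respond to the same inhibitor.

A pepsin digest of the milk protein lactoferrin can also mislead. Heating it to stop digestion can greatly weaken its antibacterial action, possibly by unfolding or clumping active components, although its best-known peptide tolerates heat. In each case, the hardy parts say little about the fragile ones.

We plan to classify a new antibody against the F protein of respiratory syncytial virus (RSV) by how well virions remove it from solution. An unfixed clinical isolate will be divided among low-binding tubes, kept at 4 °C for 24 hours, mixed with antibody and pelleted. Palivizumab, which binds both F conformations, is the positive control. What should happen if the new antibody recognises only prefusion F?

The plan includes a conventional cold hold, which may select for whatever is toughest, and its control reports only on something tough.

- **Treatment:** Refrigeration matches freezing the membranes or heating the digest.
- **Vulnerable property:** Prefusion shape matches pump activity or antibacterial potency.
- **False comfort:** Total F matches the surviving enzymes or heat-tolerant peptide.

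With a sensitive isolate, expect normal removal of palivizumab but probably reduced removal of the new antibody, which could be dismissed as a poor binder.

These cases share a pattern, and RSV's mechanism is unknown. What is known is that many clinical isolates are less stable at 4 °C than at 20 °C, and that one cold day can remove much prefusion signal without lowering total F. Unless this isolate is proven cold-tolerant, hold it at 20 °C and aim to use it within two hours. Run a known prefusion-specific antibody, such as AM22, beside palivizumab.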